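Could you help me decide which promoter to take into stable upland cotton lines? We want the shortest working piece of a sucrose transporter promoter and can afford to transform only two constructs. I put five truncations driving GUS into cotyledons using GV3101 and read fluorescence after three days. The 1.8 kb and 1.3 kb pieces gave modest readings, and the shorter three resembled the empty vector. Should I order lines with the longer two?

Hold the order until you have retested all five in LBA4404. In cotton cotyledons, expect roughly ten times the GUS activity you get with GV3101, and about four times that with EHA105. Your short pieces may work but lie below your present detection limit. Those ratios rest on little evidence, so include one construct in GV3101 to check the gain.

Use intron-containing GUS to exclude bacterial expression, and move a promoterless control into LBA4404 too. Pilot your longest and weakest pieces at days three, four and five, then harvest the series when healthy tissue gives the clearest separation from background. Assay at least three seedlings each and subtract the control's activity.

LBA4404 also provokes more wound-responsive transcription, which could flatter a fragment that later disappoints in stable plants. Measure GhWRKY40 against GhUBQ7 by qRT-PCR in inoculated and untreated seedlings. If your finalists differ by W-boxes or other defense motifs, compare them again in EHA105 with 0.01% Tween 20. Leave out Silwet L-77, which adds stress. Then order the two shortest pieces whose activity holds up.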